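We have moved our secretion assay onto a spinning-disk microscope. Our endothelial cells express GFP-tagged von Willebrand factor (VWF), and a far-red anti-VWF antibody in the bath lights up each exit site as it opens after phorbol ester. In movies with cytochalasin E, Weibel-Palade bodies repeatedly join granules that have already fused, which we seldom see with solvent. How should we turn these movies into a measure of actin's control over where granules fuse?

First record drug and solvent movies without the antibody, using GFP alone. Actin disruption by itself leaves fused granules open for minutes without increasing cumulative fusion. The large rise comes when bath antibody also traps VWF, probably stalling clathrin-mediated membrane retrieval, so sharing the antibody between groups cancels nothing.

In all four conditions, score the fraction of events occurring on already-fused granules, using the GFP channel throughout. Antibody-free drug minus solvent estimates the drug's own effect. Subtract this from the corresponding difference with antibody to obtain the interaction. Emptied granules become invisible, so confirm by serial-section electron microscopy.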